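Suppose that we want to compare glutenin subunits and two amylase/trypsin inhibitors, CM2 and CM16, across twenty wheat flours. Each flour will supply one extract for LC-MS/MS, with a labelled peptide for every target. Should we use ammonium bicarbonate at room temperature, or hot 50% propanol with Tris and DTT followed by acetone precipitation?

Ion suppression is the familiar worry, but the labelled peptides compensate for it.

More to the point, either route keeps only part of the flour. Whenever proteins differ in how well they survive a separation, the retained portion understates some of them. For wheat inhibitors, propanol can give lower totals than bicarbonate despite excellent bulk yield, chiefly by under-recovering 0.19, 0.53 and WASI. Experience varies between laboratories, so anyone wanting those proteins or a grand total should check both routes.

Our list includes neither. CM2 and CM16 are recovered similarly by the two methods, so bicarbonate offers no expected gain. Glutenin, meanwhile, forms disulfide-linked polymers that dilute salt solution leaves largely undissolved, and it must be measured in the same extract.

Choose hot propanol with Tris and DTT, precipitate with acetone, and treat all twenty flours identically. Report the glutenin subunits, CM2 and CM16 individually.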